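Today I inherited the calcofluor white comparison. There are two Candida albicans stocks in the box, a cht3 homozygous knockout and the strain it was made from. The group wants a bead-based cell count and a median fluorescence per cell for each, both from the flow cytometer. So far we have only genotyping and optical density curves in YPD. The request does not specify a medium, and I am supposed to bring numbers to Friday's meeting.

Both numbers assume that an event is roughly one cell. If I reach for YPD broth, that assumption fails, because this knockout stays in chains at 30°C and 37°C. With m cells per particle, my count would be about m times too low, while fluorescence per event would be too high. I cannot rely on an older culture or the sonicator to undo the attachments, and a tight gate might select unusual cells.

Since the defect depends on how the cells grow, my best move is to prevent it by putting both strains on Winge agar.

On Monday I will prepare the plates with 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. On Tuesday at 7 pm I will streak them and leave them at 30°C for 24 hours. Wednesday's restreak onto fresh plates gets 14 hours at the same temperature. On Thursday at 9 am I will scrape, wash and resuspend in PBS. There will be no refresh in broth, which could bring the chains back, and no liquid Winge, which people use to induce filaments.

The basis for this is thin and descriptive, so I need my own check. I will score a few hundred particles per strain and calculate m as cell bodies over particles, using a YPD-grown knockout as my clustered control. I expect mainly singles and budding pairs from both sets of plates. That appearance would not mean the deletion had failed.

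After identical staining and bead addition, I will gate area against width, in forward scatter first and side scatter second, and confirm comparable singlet fractions. Persistent clusters would send me to the microscope for individual measurements.

My slide must state the medium and growth phase. Extra calcofluor binding in this mutant is modest and phase-dependent even in broth, so I should not assume that plates will reproduce it.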